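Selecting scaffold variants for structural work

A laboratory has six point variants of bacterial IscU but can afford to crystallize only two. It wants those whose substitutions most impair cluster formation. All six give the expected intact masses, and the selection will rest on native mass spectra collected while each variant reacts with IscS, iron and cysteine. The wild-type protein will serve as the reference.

These time courses arise from two linked processes in the infusion syringe: IscS supplies sulfur, and IscU incorporates it into a cluster. When the medium restricts supply, competent and defective scaffolds may load at similar rates. Ammonium acetate, the conventional electrospray buffer, inhibits this system and could therefore send the wrong variants to crystallization.

Conduct the screen anaerobically in 200 mM ammonium formate, pH 8.0, with equally zinc-depleted scaffolds. Each reaction contains 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, and begins on addition of 0.2 µM IscS.

Since assembly in formate remains slower than in Tris/NaCl, validate the ranking optically beforehand. For every protein, measure the initial rise at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, normalizing for IscU concentration and path length. The ratio of slopes estimates the buffer penalty, and the variants should fall in the same order in both media.

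Next, infuse fresh formate reactions and express each initial rise in cluster-bound fraction relative to wild type. Select the two slowest variants, provided that the optical results agree. A defect seen in only one buffer needs further investigation.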